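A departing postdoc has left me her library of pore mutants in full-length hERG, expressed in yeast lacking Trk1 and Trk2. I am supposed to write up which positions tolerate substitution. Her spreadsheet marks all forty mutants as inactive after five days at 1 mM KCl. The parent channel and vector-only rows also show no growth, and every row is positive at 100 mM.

I cannot call anything inactive when the parent also failed. hERG is a feeble route for potassium entry, so 1 mM is probably five to ten times too low to reveal function. I need to sit just under the level where vector-only cells start growing. I will titrate parent and vector from 0 to 30 mM, sampling 5, 7.5 and 10 mM, then retest the library wherever the parent leads most and the vector hardly moves. Not every lab gets this rescue, so I want to see it repeat here before I write anything.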